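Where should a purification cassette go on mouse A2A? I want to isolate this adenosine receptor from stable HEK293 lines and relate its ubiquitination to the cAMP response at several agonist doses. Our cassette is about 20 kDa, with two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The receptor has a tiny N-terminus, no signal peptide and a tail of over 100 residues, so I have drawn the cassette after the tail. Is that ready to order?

Best answer: Move it to the N-terminus first. The tail is on the side where Gs and regulators bind, and its length does not guarantee room for a tag. On human A2A, this cassette at the C-terminus costs roughly twentyfold in agonist potency while antagonist affinity stays normal. The short N-terminus accepts it with normal cAMP signalling, despite lacking a signal peptide.

After your promoter, Kozak sequence and start codon, place both protein G domains, TEV, SBP and the complete receptor with its own stop codon. SBP then stays on the receptor after cleavage.

The evidence is limited to the human receptor in HEK293 cells, so confirm it for mouse. Pick about three clones, measure Kd and Bmax by antagonist saturation binding, and pair them with untagged lines of similar expression, since spare receptors can disguise weak coupling. Run full CGS21680 cAMP curves. You want EC50(tagged)/EC50(untagged) near one, within clone variation, and comparable maxima. Passing does not establish normal ubiquitination, so check your key findings on untagged receptor.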